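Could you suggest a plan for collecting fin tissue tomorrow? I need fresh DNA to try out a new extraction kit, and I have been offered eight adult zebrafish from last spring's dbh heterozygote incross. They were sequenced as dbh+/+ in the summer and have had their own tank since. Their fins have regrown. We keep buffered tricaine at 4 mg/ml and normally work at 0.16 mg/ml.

Your normal concentration is right for these eight. The concern in this line is for homozygous null adults, which often die after 0.16 mg/ml and sometimes after mating. An unsorted incross would therefore need 0.08 mg/ml for every fish. Yours are confirmed wild type and housed apart, so that precaution does not apply. Add 4 ml of stock to 96 ml of system water, anesthetize them individually, and clip when each is unresponsive but breathing steadily. Let them wake in clean water, and check that they swim normally.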